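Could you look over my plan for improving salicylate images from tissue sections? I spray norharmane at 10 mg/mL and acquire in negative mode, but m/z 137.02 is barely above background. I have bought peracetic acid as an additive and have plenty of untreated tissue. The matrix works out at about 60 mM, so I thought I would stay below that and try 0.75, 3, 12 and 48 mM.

Your jump from 3 to 12 mM passes right over the likely optimum, near 5 mM. Staying below the matrix molarity is no protection: 10 mM already gives less signal than adding nothing, while 1 mM barely helps. Your series could make a useful additive look worthless.

Use 0, 2, 3.5, 5 and 7 mM instead. For each, dry three equal droplets of 1 mM salicylate on untreated sections of every tissue you need, then spray with identical settings. Divide the average droplet intensity at m/z 137.02 by the zero-additive average, without normalizing to a labeled standard.

Next, put the sections under a polarizing microscope. You want a fine, uniform layer on the tissue itself, because signal tends to fall as crystals become large and patchy. Keep a concentration that looks good and beats the control by more than the scatter. If two tie, take the weaker.

The exact peak has not been mapped, so trust your screen. Finish by checking undosed blanks, delocalization and the fragment at m/z 93.03.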